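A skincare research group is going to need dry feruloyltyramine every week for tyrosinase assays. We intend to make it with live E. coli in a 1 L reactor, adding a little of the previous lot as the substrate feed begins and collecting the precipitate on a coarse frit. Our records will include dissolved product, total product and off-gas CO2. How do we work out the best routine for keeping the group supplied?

Start with what HPLC measures. Let T be total product per liter and D the dissolved part. A broth volume V then holds a solid mass of (T − D) × V.

Part of that is the seed mass S. If a fraction f of the broth gets through the filter, the net supply is at most:

f × (T − D) × V − S

Now consider what seeding changes. It removes an early, temporary spike in D, which looks like progress, but only the harvest value of D enters the formula. The spike also subsides without seeds.

Seeding could still pay by increasing production. However, respiration dips at feed start regardless, and no higher titer should be expected.

That leaves f, which falls if the frit blocks. Seeded broth clogs more readily, though this is a qualitative finding from one run.

Seeding therefore puts f at risk with no expected gain. Unless parallel cultures, harvested together and immediately timed through identical frits, show good flow and a higher titer with seeds, supply the group from unseeded batches filtered fresh.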